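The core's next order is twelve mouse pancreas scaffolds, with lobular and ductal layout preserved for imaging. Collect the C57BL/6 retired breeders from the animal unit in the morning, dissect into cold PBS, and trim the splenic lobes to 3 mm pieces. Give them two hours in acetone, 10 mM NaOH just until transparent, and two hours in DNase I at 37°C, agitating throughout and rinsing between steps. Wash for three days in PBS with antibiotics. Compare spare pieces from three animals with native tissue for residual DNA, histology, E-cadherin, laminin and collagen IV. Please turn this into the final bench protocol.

The step that worries me is two hours at 37°C, because pancreas carries a huge store of protease precursors. Acetone will disrupt their granules without reliably destroying them, and rinsing may remove the small reserve of trypsin inhibitor. A little active trypsin could then activate the rest, attacking both the DNase and the basement membranes that outline lobules and ducts.

Would the alkali prevent that? Possibly, but 10 mM supplies only 10 micromoles per millilitre, and I estimate that the protein in one piece could consume about half of that. In a small volume, the centres may never become alkaline enough, while slow clearing overexposes the surfaces. I can't be sure digestion would follow, but the final stains would reveal it only after the batch was lost.

Fat from retired breeders concerns me less, since trimming and acetone address it. Three days of washing should be harmless in the cold, and the planned comparisons cover both cell removal and matrix retention.

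I'll keep the sequence, with excess alkali and protease inhibition. Euthanize the mice one at a time, dissect immediately into ice-cold PBS containing 0.1 mg/mL soybean trypsin inhibitor, and trim splenic lobes to 3 mm, allowing twelve pieces plus spares and native references. Agitating throughout and rinsing between steps, give two hours in acetone, then 10 mL of fresh 10 mM NaOH per piece just until transparent. Rinse to neutral pH in cold PBS with inhibitor. Incubate for two hours at 37°C in DNase I with its magnesium and calcium buffer, the same inhibitor and fresh 1 mM AEBSF. Wash for three days at 4°C in PBS with antibiotics, changed daily. Release the scaffolds once spares from three animals, compared with native tissue, show depleted DNA and E-cadherin, intact architecture, and continuous laminin and collagen IV.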